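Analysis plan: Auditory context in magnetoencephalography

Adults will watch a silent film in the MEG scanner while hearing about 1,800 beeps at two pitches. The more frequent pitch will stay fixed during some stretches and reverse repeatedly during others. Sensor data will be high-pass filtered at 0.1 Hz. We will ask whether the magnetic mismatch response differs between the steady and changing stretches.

Such sequences come from random draws, so long runs are scarce. Demanding five identical preceding beeps leaves around 50–60 trials per condition, enough to show mismatch but marginal for its smaller, noisier change with context. We will therefore require only two. Throughout, deviants will be changes following two or more identical beeps, and standards will be third beeps in runs. This should roughly double the trials and lower error by about 30%. Because support comes from one EEG paradigm, we will compare estimates and confidence intervals with a secondary five-beep analysis.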